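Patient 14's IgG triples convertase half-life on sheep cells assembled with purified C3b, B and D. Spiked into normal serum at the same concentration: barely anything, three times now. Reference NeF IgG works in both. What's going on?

Your purified system lacks factor H and properdin, and either could explain this. Some nephritic factors slow intrinsic decay but leave the convertase sensitive to factor H. Others stabilize well only without properdin, possibly because the two compete.

Add factor H to the preformed, IgG-stabilized convertase, titrating up from about 0.1 µg/mL, alongside reference and normal IgG. Rapid loss of only patient 14's stabilization would support factor H sensitivity.

Also compare properdin-depleted or Salp20-treated serum with normal serum, each against normal IgG, reading later without properdin. Much stronger stabilization without it indicates a properdin-inhibited factor.

If neither explains it, soluble factor B or C3 may be absorbing the antibody, so preincubate the IgG with each and check binding by ELISA. Otherwise, it may just be weak, so try three to five times more in serum.

If your serum readout is fluid-phase C3 breakdown, a surface-restricted antibody could also be missed. Either way, record it as stabilizing in the purified assay.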